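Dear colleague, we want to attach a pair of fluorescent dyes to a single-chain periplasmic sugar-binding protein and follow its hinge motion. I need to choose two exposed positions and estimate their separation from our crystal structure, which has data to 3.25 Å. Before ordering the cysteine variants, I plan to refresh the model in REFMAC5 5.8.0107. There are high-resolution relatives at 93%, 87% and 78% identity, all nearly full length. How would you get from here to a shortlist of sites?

Your distances will come from the coordinates, so settle the refinement first. The setting most easily misjudged is riding hydrogens. They look like a free improvement because they bring no extra parameters, yet for a single chain worse than 3 Å, REFMAC5 usually returns an R free about half a percentage point higher with them included. Here is my plan.

1. Put MAKE HYDROGEN NO in all your jobs. The usual gain is in agreement with withheld reflections, while any price in clashes or geometry is unresolved.
2. Stay with automatic X-ray weighting, as adjusting it yourself usually leaves R free slightly worse. Include TWIN if the crystal is twinned.
3. Set aside the 78% relative. It passes the minimum of 75% coverage and identity, but references at 75–85% identity usually do worse than jelly-body restraints alone. Of the other two, start with whichever has the smaller sum of global and local r.m.s.d. to your model.
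4. Make its restraints in ProSMART with `-restrain_all -side -sigmatype 0`.
5. Do 40 cycles using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
6. Take that output through another 20 cycles using RIDG DIST SIGM 0.01, with no external restraints. Keeping this jelly-body stage separate reaches the lowest R free more often than merging the stages or running only one.
7. Have LORESTR compare other homologue sets, hydrogen-bond restraints and jelly-body restraints alone, since no single recipe wins for most structures. Choose the lowest Q-score. It combines R free and MolProbity percentile, which often favour different models.
8. In the chosen model, find exposed residues on opposite lobes, away from the sugar site and with clear backbone density. Use Cα or Cβ separations as rough guides, since side-chain tips are poorly defined at this resolution and the dye linkers add length.

Order the variants whose estimated dye separations lie closest to your dye pair's Förster radius.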